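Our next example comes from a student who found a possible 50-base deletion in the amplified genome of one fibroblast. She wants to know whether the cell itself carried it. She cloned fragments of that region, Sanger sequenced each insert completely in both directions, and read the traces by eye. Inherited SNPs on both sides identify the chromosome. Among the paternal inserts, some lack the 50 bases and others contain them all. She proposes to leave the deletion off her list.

Should she be more forgiving? With aligned short reads, we do excuse one apparently intact read on the deleted chromosome, because faulty mapping or clipping can conceal a junction. But look at how she got her answer. She read whole inserts directly, so no aligner had a chance to mislabel anything. Those 50 bases are physically present in paternal copies, and a cell that had lost them could not have supplied that template. The ordinary consistency rule holds. She should treat the deletion as a likely amplification artifact and leave it off.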